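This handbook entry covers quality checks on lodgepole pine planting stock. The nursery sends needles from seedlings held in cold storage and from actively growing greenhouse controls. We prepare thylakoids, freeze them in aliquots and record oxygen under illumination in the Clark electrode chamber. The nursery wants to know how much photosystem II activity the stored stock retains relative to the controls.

A quick run in air-saturated buffer could make sound stock look badly damaged. Pine thylakoids can consume oxygen in the light, especially after cold acclimation, and neither added acceptors nor dark subtraction removes the error.

1. Load calibrated chambers with buffer containing 250 µM phenyl-p-benzoquinone and 500 µM ferricyanide, which accept electrons. Keep conditions identical for all samples.
2. Close the chamber and bubble nitrogen until oxygen reads zero, to starve the uptake reaction.
3. Add thylakoids in darkness and **keep bubbling until zero returns**, about 8–10 seconds, because the sample introduces oxygen.
4. Stop the gas, seal without bubbles and promptly illuminate for 60 seconds, before air creeps back.
5. Fit the early linear portion, since evolved oxygen restarts uptake. Drift-corrected slope (nmol/mL/min) × volume (mL) × 60 ÷ chlorophyll (µg) gives µmol O₂/mg chlorophyll/hour. Record this and the 60-second yield as net values.
6. Run matched aliquots in air, because the evidence for purging is limited to Scots pine. Lower or reversed traces there show that this stock needs it.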